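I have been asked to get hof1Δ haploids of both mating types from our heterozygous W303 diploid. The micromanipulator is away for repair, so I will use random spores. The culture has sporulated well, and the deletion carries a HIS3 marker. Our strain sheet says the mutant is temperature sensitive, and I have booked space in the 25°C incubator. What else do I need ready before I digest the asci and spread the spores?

Normally I would spread them on YPD, but W303 hof1Δ spores die on that rich medium even at 25°C, whereas most grow on synthetic glucose medium. Booking a cool incubator solves only half the problem.

I will pour synthetic complete glucose plates, including adenine, tryptophan, leucine, histidine and uracil, and spread directly onto those. After roughly four to seven days at 25°C, I will pick small colonies and confirm which are mutant haploids. Patches and cultures for freezing must stay on synthetic medium too, since YPD also harms established mutants.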